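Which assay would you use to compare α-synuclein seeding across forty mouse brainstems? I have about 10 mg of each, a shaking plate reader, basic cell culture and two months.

I'd use RT-QuIC, the α-synuclein seed amplification assay, provided your reader measures fluorescence and holds temperature while shaking for several days. It needs very little tissue, and forty samples fit comfortably into two months. Buy monomer validated for this assay or get it from a lab that runs it, and use one lot throughout, because substrate that aggregates by itself is the usual source of trouble.

Homogenize each brainstem at 10% w/v in PBS, giving about 100 µL, clear at 2,000 g for two minutes and freeze small aliquots. A common starting point is 2 µL of diluted sample in 98 µL of 40 mM phosphate at pH 8, 170 mM NaCl, 0.1 mg/mL monomer and 10 µM thioflavin T, with six 0.8 mm silica beads per well. Pass the monomer through a 100 kDa filter just before use. Run sealed black, clear-bottomed plates at 42 °C, alternating one minute of 400 rpm shaking with one minute of rest, and read at 450/480 nm every 45 minutes for about 48 to 60 hours.

Spend two weeks on a known positive and a negative brain, diluted tenfold from 10⁻³ to 10⁻⁸. Then run each mouse at four or five dilutions spanning the endpoint, in quadruplicate, which comes to about ten plates. Mix groups across plates, include both controls on each, and fix your positivity threshold beforehand. Calculate the half-maximal seeding dose (SD50) per milligram by Spearman-Kärber and compare log values, one per mouse. Use filter tips and keep seeds away from the substrate bench, since tiny carryover gives false positives, and handle them as a biohazard.

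Endpoint dilution resolves large differences well but can miss twofold ones. If you expect a modest effect, or need to show seeding inside cells, borrow an established α-synuclein-YFP biosensor line, lipofect a few micrograms of lysate protein per well and count inclusions at 72 hours. That's also the fallback if your RT-QuIC negatives aren't clean by week three.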